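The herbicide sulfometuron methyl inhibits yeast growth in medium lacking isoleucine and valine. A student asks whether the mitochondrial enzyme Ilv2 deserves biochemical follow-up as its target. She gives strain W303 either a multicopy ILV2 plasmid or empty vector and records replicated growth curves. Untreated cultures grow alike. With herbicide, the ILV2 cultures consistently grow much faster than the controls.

**When can a robust host mislead in such an experiment?**

It can mislead when extra protein gives no benefit, possibly because capacity is already ample. A mildly impaired host or a weakened allele may then expose the target.

**Does that apply to her cultures?**

No. The danger is a missed rescue, and hers is plainly visible in W303. Changing strains is unnecessary.

**What should she do next?**

She should calculate growth rates as ln(2)/doubling time, report the protection relative to empty vector, and assay the enzyme with and without herbicide to test direct inhibition.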